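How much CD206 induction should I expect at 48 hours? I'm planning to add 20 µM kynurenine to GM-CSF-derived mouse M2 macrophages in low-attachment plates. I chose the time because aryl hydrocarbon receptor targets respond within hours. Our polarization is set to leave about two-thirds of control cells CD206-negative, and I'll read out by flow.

Best answer. A ceiling effect is unlikely with that many negative cells.

You have, however, borrowed a receptor's timetable for a compound that is also an enzyme substrate. When a response depends on what cells make from a compound, it cannot begin until enough product accumulates, however fast the known receptor fires.

In these macrophages the relevant product is probably quinolinate, and kynurenine needs roughly nine to ten days to raise CD206. Expect little or nothing at 48 hours, which could wrongly persuade you that kynurenine is inactive.

Extend the experiment to days six and ten, and add a 20 µM quinolinate arm, which should respond sooner. Run vehicle and both metabolites with and without UPF648, an inhibitor of kynurenine 3-monooxygenase, checking by mass spectrometry that quinolinate formation drops. Kynurenine should then fail while quinolinate still works. If so, the signaling to investigate is quinolinate's proposed route through NMDA receptors, Foxo1 and PPARγ.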